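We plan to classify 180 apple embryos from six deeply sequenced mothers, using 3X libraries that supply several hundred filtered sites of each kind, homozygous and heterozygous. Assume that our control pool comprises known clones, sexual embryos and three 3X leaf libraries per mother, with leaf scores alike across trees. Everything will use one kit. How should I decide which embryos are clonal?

Shallow coverage is the usual worry, but your hundreds of sites comfortably exceed the minimum of 50 of each kind.

A subtler question is whether one pass mark can serve several families, since a rule suited to typical cases can reject unusual real ones. Fly geneticists who demand an altered PCR band, for example, can discard true mutants whose lesions are possibly small and distant. In apple, some genotypes inexplicably mismatch their own DNA, so that their clones look outcrossed. That trouble would show as a mother's own shallow libraries scoring below the pool. Your leaf libraries cover all six mothers, and they agree.

Use shared cutoffs, then. Fit them by fifth-percentile quantile regression on the controls, testing coverage and control type, separately for homozygous and heterozygous matches. Treat embryos passing both as probable clones, and expect about 5% of true clones to miss each cutoff.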